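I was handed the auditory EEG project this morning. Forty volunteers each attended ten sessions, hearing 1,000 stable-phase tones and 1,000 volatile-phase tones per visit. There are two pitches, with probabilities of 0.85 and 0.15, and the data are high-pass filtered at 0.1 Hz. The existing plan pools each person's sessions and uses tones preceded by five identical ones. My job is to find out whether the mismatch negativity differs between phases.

First I need the number of trials per cell. Each person has 10,000 tones per phase, so I expect 10,000 × (0.85⁵ × 0.15 + 0.15⁵ × 0.85), or about 670 deviants, and a comparable number of standards.

Requiring five predecessors causes trouble when a single, gently filtered session supplies only 50 or 60 trials per cell. The overall mismatch survives, but the smaller phase difference can disappear in noise. In that position I would require only two predecessors to retain more trials.

These volunteers came ten times. With four equal cells of n trials and single-trial noise σ, the interaction's standard error is 2σ/√n, so mine is about a third of the single-session value. Even losing a quarter of the epochs would leave about 500 per cell. I have no shortage to fix.

I will keep the five-tone rule as planned, confirm the counts after artefact rejection, and test tone type by phase at central electrodes around 200 ms. Then I will report the estimate with its confidence interval.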